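An inflation lasting about 100 seconds makes the sensory nerves of a mouse colon fire, and blocking the signalling peptide substance P changes nothing detectable. During several minutes at higher pressure, the same blockade lowers firing. The short stimulus probably releases too little peptide to matter.

Neurons in culture, meanwhile, withstand a competitor of glucose when both are plentiful, but die more often when both are diluted, possibly because fuel consumption drops below an essential level. Both inhibitors reveal their consequences only when the system is pressed.

Exercise.

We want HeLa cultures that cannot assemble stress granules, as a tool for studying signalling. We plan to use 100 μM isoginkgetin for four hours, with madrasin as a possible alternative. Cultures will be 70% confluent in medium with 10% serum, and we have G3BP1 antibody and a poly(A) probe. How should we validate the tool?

Solution. We must demonstrate an inability, and a system at ease looks the same with or without its emergency responses. Serum-fed cultures stand in for the briefly inflated colon and the well-fuelled neurons. Treated and vehicle cells could both lack granules, making an effective tool seem inactive. Madrasin would even appear to promote them.

Splicing inhibition does suppress assembly, but validation requires provocation. Give vehicle and treated cultures 0.25 mM arsenite for the last 30 minutes, keeping unstressed partners. Accept the tool if nearly all stressed controls form granules and only a few percent of treated cells do, then confirm with thapsigargin. Score eIF3b, eIF4B and RPS6 alongside G3BP1. Without arsenite, madrasin's puncta contain G3BP1, TIA1 and poly(A) RNA but lack those three proteins and resist cycloheximide and ISRIB; with it, they often gain eIF3b and eIF4B but still lack RPS6, so record them separately as stress-like granules.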